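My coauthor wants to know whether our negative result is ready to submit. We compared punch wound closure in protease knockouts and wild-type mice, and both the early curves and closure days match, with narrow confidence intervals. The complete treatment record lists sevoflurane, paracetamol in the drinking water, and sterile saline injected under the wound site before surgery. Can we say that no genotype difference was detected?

Yes. I checked what went under the skin, because bupivacaine there can delay closure for days and make different genotypes look alike while leaving the finishing day unchanged. That is not a consistent finding across laboratories, and people who inject it should test it with a saline arm. Your injection was already saline, and nothing else in the record is a local anaesthetic, so this concern does not apply. Submit the ordinary comparison, counting each mouse once and stating the interval, genetic background and analgesia.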